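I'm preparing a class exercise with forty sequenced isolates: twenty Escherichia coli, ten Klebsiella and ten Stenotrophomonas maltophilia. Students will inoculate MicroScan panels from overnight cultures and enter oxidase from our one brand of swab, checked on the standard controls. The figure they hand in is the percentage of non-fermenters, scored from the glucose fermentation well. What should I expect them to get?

Whenever everyone uses a single source of a reagent, a whole class can agree on something that another supplier's version wouldn't show. Your collection includes a species for which that happens. S. maltophilia can test oxidase positive with some products despite normal controls, and this entry alone can make MicroScan print the name of a different non-fermenter. It may well happen to a few of your ten.

To spoil the exercise, though, the altered entry or name would have to feed into the figure you want. Yours comes from the glucose well, which develops the same way whatever anyone types for oxidase. A misnamed Stenotrophomonas still fails to ferment glucose and lands in the same column, while the E. coli and Klebsiella ferment it.

Expect ten out of forty, or 25%, and run the class as planned with the swabs you have.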